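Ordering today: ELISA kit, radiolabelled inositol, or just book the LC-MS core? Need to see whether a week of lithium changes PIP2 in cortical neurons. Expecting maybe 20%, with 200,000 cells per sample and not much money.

Book the LC-MS core, provided it routinely measures phosphoinositides, as ordinary lipidomics usually misses PIP2. With internal standards, it has the best chance of resolving 20%, and 200,000 neurons should be enough for a sensitive derivatization method. Ask today about minimum input, precision and whether standards are included.

An ELISA is unlikely to resolve so small a change. Radiolabelled inositol is awkward because lithium alters inositol recycling, so counts can change without PIP2 mass changing. It's the better choice if you later want PLC activity from inositol phosphate accumulation.

Pay first for three or four identical untreated samples. If they agree within about 10%, plan on roughly six independent neuron preparations, each split between 1 mM LiCl and 1 mM NaCl and analysed as pairs. If the signal is weak, pool wells, and spend your money on independent preparations before extra doses.

Quench directly in cold acid following the core's protocol, store the pellets at −80 °C, and submit them together. Request PI, PIP and PIP2 plus PS or PC for normalization, since lithium may lower PI too and leave PIP2/PI looking flat. Check that your pilot reaches that 10% agreement against PS or PC as well, because those ratios can be too noisy to resolve a 20% change even when PIP2/PI is tight.

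Check your medium before starting. Standard Neurobasal contains about 40 µM inositol, which may blunt depletion, so try reduced inositol before concluding that lithium does nothing.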